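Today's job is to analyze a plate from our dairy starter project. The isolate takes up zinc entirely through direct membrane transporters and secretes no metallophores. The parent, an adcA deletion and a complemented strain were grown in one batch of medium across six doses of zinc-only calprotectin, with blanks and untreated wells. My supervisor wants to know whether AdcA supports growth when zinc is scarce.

Does the choice of protein complicate this? The zinc-only variant can mislead when a mutant falls back on a broad-spectrum metallophore, because the manganese and iron left free appear to hinder that route. The direct importer then looks more important than it would against native calprotectin. This isolate has no metallophore for those metals to hinder, and my question concerns zinc scarcity itself. The variant suits the job, so I'll analyze the plate as it stands.

I'll subtract the blanks and work out R for each strain by dividing its treated density by its untreated density. Then I'll plot 1 − R(mutant)/R(parent) for all six doses, with the spread among replicates. I also want to confirm that the range takes the parent from unaffected to clearly inhibited.

If the deletion falls behind as the dose rises and complementation restores growth, I'll conclude that AdcA supports growth under zinc limitation. I'll name the variant in the legend and send the figure on. No additional protein series is needed.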